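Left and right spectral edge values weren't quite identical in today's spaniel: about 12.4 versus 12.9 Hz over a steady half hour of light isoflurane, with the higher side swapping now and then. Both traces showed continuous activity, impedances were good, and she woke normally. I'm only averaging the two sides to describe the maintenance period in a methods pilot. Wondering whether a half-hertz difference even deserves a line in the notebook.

A half-hertz difference is ordinary variation, so go ahead and average the two sides. It's about 4% of the value, and with the higher side swapping, continuous activity and good impedances, nothing suggests a real asymmetry or an electrode problem.

One line is enough, mainly to document the averaging: "Spectral edge about 12.4 and 12.9 Hz over 30 minutes of stable light isoflurane, no consistent lateralization, sides averaged." Keep the separate channel values in the file and use the same rule for the other dogs.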